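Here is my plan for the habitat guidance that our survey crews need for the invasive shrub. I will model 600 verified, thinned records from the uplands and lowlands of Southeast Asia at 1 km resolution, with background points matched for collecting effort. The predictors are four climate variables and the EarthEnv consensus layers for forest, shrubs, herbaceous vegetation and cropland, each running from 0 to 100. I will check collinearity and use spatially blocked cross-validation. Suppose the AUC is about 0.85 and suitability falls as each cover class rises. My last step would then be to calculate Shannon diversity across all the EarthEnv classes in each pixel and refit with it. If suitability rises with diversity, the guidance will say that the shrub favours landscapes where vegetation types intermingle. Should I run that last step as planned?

Your sampling gives me little to worry about. Thinning and effort-matched background points limit the chance that you are modelling where botanists go, and spatial blocking makes an AUC of 0.85 hard to attribute to neighbouring records alone. But good discrimination cannot tell you what a predictor means on the ground, and your guidance depends on that.

What does a pixel with 50 for forest and 50 for shrubs contain? EarthEnv's consensus values combine several global land cover maps, weighted by their accuracy. That pixel could be half forest and half scrub, or it could be uniform regrowth that some maps call forest and others call shrubland. The blending is useful for estimating how much of a class is likely to be present, but a Shannon index counts disagreement between maps as though it were variety on the ground. In Southeast Asia, fallows, plantations and degraded forest are widespread and hard to classify, and they are also plausible habitat for an invader. Your index could therefore rise with suitability even if intermingling were irrelevant, and it would survive cross-validation because the same confusion recurs across blocks.

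The four falling curves don't settle this. They could reflect mixed pixels or disputed ones, and since the classes sum to about 100, they could also mean that the shrub favours something you left out, such as built-up land or water margins. Diversity across all classes would count those too. You could end up sending crews to vegetation mosaics while the shrub spreads through uniform regrowth or around villages.

The mosaic idea may well be right, but this refit could not establish it, so I would change the last step. Calculate diversity within each kilometre from the vegetation classes of a single map at 10 to 30 m resolution, dated near your records, and enter built-up land and water separately. Check a sample of high-diversity pixels against aerial imagery, since fine maps make errors too. If the relationship holds, you can write the guidance as you intended.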